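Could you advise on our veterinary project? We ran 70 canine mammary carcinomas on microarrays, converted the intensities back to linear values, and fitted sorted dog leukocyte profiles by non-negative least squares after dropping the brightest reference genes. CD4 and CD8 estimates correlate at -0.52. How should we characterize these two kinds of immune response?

First test whether the fit created them. On arrays too, genes extremely bright only in tumors escape reference trimming, dominate squared error, and shift signal between similar profiles. Identify each tumor's brightest remaining signature gene, drop that entire set from all tumors and references, and refit. Repeat until r exceeds -0.3, then use those estimates, reporting the dropped genes and both correlations. Combine the subsets if anticorrelation persists or distinguishing markers run out. This cutoff is heuristic and reaching it validates nothing, so stain sections to check whether the inverse pattern is real.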